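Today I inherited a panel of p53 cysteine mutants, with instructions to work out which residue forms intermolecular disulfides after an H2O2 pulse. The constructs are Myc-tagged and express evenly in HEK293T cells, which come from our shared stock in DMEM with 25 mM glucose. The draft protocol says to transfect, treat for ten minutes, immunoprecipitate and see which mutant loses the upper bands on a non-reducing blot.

With a stock grown at 25 mM glucose, even wild-type p53 may have no upper bands to lose. Every mutant would then look alike, and I would learn nothing. Cells raised in low glucose should give a far stronger peroxide response, roughly on a par with diamide, perhaps because they have less NADPH available for reversing disulfides.

So the whole panel should be both cultured and pulsed in 5.6 mM glucose DMEM, with 10% fetal bovine serum and 2 mM glutamine. Ten minutes in buffer will not substitute for that prior culture.

Because the effect is thinly documented and the adaptation period unsettled, wild type goes first. I will compare the shared stock with cells switched the night before and cells switched four days before, giving each no oxidant, H2O2 or 200 µM diamide. I will alkylate with N-ethylmaleimide before lysis and iodoacetamide during it. Once peroxide reliably gives reducible wild-type complexes above the untreated background, a mutant's missing band will mean something, and I can run the panel under those conditions.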